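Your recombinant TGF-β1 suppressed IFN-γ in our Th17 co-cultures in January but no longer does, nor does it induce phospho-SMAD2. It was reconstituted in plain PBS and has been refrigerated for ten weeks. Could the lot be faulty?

A faulty lot is possible, but since it worked in January, loss of activity in storage is much more likely. TGF-β1 is poorly soluble at neutral pH and sticks to plastic without carrier protein, so ten weeks refrigerated in plain PBS can leave very little active material. I would replace that stock, as raising the dose won't give reproducible results.

Reconstitute a fresh vial according to its datasheet, typically in sterile 4 mM HCl with 0.1% BSA at 20 µg/mL or more, although some formulations call for citric acid. Freeze single-use aliquots in low-binding tubes at -80°C and dilute into medium just before use.

Before committing another co-culture, compare old and fresh stocks at 1 and 5 ng/mL on cells rested in low serum. Read phospho-SMAD2 after 45 to 60 minutes, including untreated cells and total SMAD2 as controls. If only the fresh stock works, you can resume at your January dose.

Should neither work, try a responsive line such as HaCaT or A549, ideally alongside another lot. No signal with any stock points to detection, so check the antibody and phosphatase inhibitors. If a freshly prepared vial of the original lot fails while another lot works, send us the lot number and results so we can investigate and discuss replacement.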